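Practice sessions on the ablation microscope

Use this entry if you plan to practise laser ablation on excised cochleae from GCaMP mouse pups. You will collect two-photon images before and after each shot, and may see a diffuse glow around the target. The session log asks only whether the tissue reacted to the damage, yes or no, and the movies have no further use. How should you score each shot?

The usual approach is to score any brightening, which can mislead when dim light is called calcium, since damaged mouse cochlea can brighten without an indicator. This log claims only a reaction, so the source is irrelevant and no indicator-free control is needed.

1. Average the frames before the shot to establish a baseline.
2. Exclude the ablation flash, because it is not a tissue response.
3. Follow the surrounding area for two minutes, since responses last about one.
4. Enter "yes" if it brightens clearly beyond its baseline fluctuations.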